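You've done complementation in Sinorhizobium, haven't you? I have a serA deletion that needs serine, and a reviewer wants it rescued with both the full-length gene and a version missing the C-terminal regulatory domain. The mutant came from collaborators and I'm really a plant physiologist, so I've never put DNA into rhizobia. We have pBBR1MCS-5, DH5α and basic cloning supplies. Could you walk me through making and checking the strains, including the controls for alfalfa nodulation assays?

I haven't done bench work, but triparental mating is standard. You'll need a helper strain carrying pRK600 and your mutant's parent.

1. Clone both versions with the native promoter, adding a stop to the truncation. Select DH5α on 10 µg/mL gentamicin and sequence. If only the truncation repeatedly fails to clone, losing feedback control may have made it toxic, so try orienting it against the vector's lac promoter or electroporating the desalted ligation directly into your mutant.
2. Mix washed donor, helper and mutant on TY overnight at 30°C.
3. Select on serine-supplemented TY with gentamicin (40 µg/mL) and streptomycin (200 µg/mL), confirming the mutant's resistances first.
4. Restreak twice, verify plasmid and deletion by PCR, and test washed cells on minimal medium with and without serine.
5. Inoculate about 20 nitrogen-starved seedlings per complemented strain, alongside uninoculated plants and both parent and mutant carrying empty vector.
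6. At four weeks, score pink nodules and shoot dry weight. Check nodule isolates for gentamicin resistance, since plasmid loss can mimic failed rescue.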